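How can something be broken and still pass its test? A soil bacterium missing the first enzyme for an antibiotic may go on defending plant roots. Its other enzymes can complete a half-made molecule, which it probably obtains from the soil, the plant or its neighbours.

A mouse with a neurological defect may cling beneath a wire grid for a normal length of time, probably by staying still and enlisting its tail and hind feet. The biology differs, but neither test asks how the feat was managed.

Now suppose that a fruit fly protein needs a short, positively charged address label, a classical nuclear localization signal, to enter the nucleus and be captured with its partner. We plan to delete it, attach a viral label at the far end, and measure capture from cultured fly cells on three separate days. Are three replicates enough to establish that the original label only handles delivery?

Before counting replicates, notice that the repair provides a spare resembling the missing piece. Like the borrowed molecule or the mouse's tail, the viral label could keep the score up by other means, here by helping to hold the partner. Every replicate would then agree, and a real binding role would be written off. How often such a rescue misleads is unknown, and substitution is only a proposed explanation, so in flies this is a possibility to check.

No number of successful rescues proves that the label is just an address, wherever the spare is attached. Spend the replicates on a different comparison. The import machinery happens to rely on positions one, two and four of the label's four-residue core, and cares least about the third. Change that residue to alanine in one construct and to something closer to the original in another, with no viral label. On each day, check their location by microscopy and measure capture alongside the normal and deleted proteins. If a mutant reaches the nucleus yet loses its partner, the label does more than deliver.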